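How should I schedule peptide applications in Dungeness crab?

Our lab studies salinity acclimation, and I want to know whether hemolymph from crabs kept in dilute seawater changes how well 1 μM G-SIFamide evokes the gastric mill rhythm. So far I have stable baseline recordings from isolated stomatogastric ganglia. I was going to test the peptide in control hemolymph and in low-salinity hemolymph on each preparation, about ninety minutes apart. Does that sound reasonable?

Plan on one hemolymph type per ganglion. In Cancer borealis, G-SIFamide in hemolymph leaves the gastric mill circuit largely unresponsive to another dose for hours. If your species does likewise, whichever sample comes second will look weak, and balancing the order will blur any salinity effect.

Whether this carries over to Dungeness crab is uncertain. You can find out by applying your strongest mixture, washing for ninety minutes, and applying it again. Pair your treatments only if the gastric mill response returns at full strength across pilot preparations. A faster pyloric rhythm or some dorsal gastric bursting doesn't count, since both can survive desensitization.

Otherwise, randomize ganglia to donor salinity and record 15 minutes in plain hemolymph, then 15 with peptide. Put any 10 μM saline positive control on other ganglia. After the first minute, score four 200-second windows for inferior cardiac bursts of at least one second with pyloric pauses and coordinated gastric firing, without demanding strict alternation. Confirm that this signature fits your species, then compare per-ganglion rhythmic fractions between groups.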